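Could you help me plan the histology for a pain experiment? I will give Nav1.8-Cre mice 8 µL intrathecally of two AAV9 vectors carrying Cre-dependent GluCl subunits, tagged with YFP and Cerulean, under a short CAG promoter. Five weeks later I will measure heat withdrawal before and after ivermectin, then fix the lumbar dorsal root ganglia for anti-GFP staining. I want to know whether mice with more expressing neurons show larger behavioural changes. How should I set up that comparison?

Your comparison depends on a reliable percentage for each mouse, so settle the counting first. This vector pair gives weak tag immunostaining in fixed ganglia, even though the channels work. Borderline calls could blur a real relationship or make a responsive mouse look barely transduced. Whether the faintness reflects little protein or poor detection is unsettled.

1. Add uninjected mice and injected Cre-negative littermates to the design. When sectioning, save adjacent sections from every animal under RNase-free conditions.
2. Immunostain a few injected Cre-positive and uninjected sections together. Image them identically and plot intensity per neuron.
3. Keep the antibody if positives form a distinct group, the remaining neurons match uninjected tissue, and small threshold changes barely alter the count. You may still miss very faint cells. A failed check tells you that the stain is uncountable, but not why.
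4. If it fails, use RNAscope on the saved sections. Pretreat with hydrogen peroxide and protease, hybridise the eGFP probe (Cat. No. 400281) for 2 hours at 40°C, amplify, and develop with Fast Red or TSA Vivid 520. This gives countable signal, although it has not been shown to be more accurate than immunostaining.
5. Run a negative-control probe on matching sections. Call a neuron positive when its intensity exceeds the mean of that background plus two standard deviations.
6. With either method, score the injected Cre-negative mice identically to measure leak. By RNAscope, expect signal in under a tenth of their neurons.
7. Calculate each mouse's percentage of positive neurons while blind to its behaviour, then plot the change in withdrawal latency against it. The probe recognises both YFP and Cerulean, and a working channel needs both subunits, so label an RNAscope axis as the percentage positive for tag mRNA.

Use one counting method for the whole cohort, and make it RNAscope unless the antibody clearly passes step 3.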